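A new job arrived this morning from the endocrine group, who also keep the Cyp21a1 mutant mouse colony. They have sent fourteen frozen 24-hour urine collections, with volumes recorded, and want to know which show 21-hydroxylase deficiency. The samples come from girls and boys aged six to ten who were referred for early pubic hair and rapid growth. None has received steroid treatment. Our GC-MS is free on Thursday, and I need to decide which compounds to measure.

Will the routine panel contain the right peaks? I would doubt it for mouse urine. Adult mouse adrenals lack CYP17A1, so progesterone builds up behind the block, and mice then hydroxylate it more heavily than human metabolism would suggest. For those samples I would run full scans for tetrahydroprogesterone with three extra hydroxyls, tentatively at 6, 11 and 16, which marks the deficiency in both sexes.

These collections are from children, however. Their adrenals express CYP17A1, so the precursor that accumulates is 17-hydroxyprogesterone, and the clinical panel was built around its metabolites. I will run it as usual.

1. I will take a measured aliquot of each collection, add our internal standards, and put a blank and quality control urines in the same batch.
2. I will extract the steroids on C18 cartridges, hydrolyze the conjugates with glucuronidase and sulfatase, and extract again.
3. I will prepare methyloxime-trimethylsilyl derivatives and run them alongside authentic calibrators, confirming each peak by retention time and ion ratios.
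4. I will quantify pregnanetriol and 17-hydroxypregnanolone, which come from 17-hydroxyprogesterone, and pregnanetriolone, which comes from 21-deoxycortisol. Pregnanetriolone deserves the most weight because it is the most specific of the three.
5. I will divide each marker by the sum of tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol. I will also multiply each concentration by the 24-hour volume to get daily excretion.
6. I will compare the values with our reference ranges for age and sex, and read the rest of the profile for other causes of androgen excess. High tetrahydro-11-deoxycortisol, for example, would point toward 11β-hydroxylase deficiency.

Any child with raised markers and ratios will be flagged to the endocrinologist for confirmation by serum testing and CYP21A2 genotyping. There is no marker development to do, so Thursday's slot will serve.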